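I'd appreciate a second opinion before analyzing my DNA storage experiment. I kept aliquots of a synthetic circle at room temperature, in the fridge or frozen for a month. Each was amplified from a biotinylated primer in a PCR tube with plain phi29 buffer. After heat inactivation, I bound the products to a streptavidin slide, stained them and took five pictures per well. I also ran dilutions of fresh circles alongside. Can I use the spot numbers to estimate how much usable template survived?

Yes, you can count them in the normal way. Streptavidin slides are a concern when the polymerase works on circles already attached to them. In plain buffer, the lengthening DNA then flattens into faint, irregular forms, and I would add 15% PEG 4000 to that reaction to get one clear spot per circle. Your polymerase was inactive before anything reached the slide, so none of your DNA grew there.

Here is what I would do.

1. Look through the pictures for focus and overlapping spots, and then apply a single detection setting to all of them.
2. Average the five fields in each well.
3. Plot the fresh dilutions to find where counts are proportional to input, and make sure your stored aliquots fall there.
4. Divide each stored aliquot's mean by the fresh mean at the same nominal concentration. This estimates the surviving fraction, because shared binding losses cancel.

Keep your current buffer. PEG does not seem to improve tube reactions, although that is only tentatively known. If you are curious, divide one aliquot next time and amplify half with it.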